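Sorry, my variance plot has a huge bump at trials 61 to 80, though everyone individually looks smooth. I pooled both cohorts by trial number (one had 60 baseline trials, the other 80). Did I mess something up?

It's almost certainly just alignment, and easily fixed. On trials 61 to 80, one cohort is already adapting while the other is still at baseline, so your pooled variance includes the gap between their means.

1. Renumber trials relative to perturbation onset, subtracting 60 for one cohort and 80 for the other.
2. Keep the last 60 baseline trials for everyone, and subtract each person's baseline mean over the same window.
3. Recompute the variance, both pooled and for each cohort separately.

If the huge bump is absent within each cohort, that confirms it. A smaller rise just after onset is normal, because people learn at different rates. If a large one survives, check each person's onset trial against the task logs.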